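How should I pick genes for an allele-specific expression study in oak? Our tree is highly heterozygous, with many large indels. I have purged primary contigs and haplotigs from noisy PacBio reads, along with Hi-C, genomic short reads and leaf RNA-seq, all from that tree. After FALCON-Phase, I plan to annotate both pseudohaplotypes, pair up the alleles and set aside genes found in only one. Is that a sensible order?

Most people phase with the defaults and compare the two annotations, but default placement cuts each haplotig down to the span that aligns to its primary. Haplotype-specific ends are discarded during mincing, sometimes tens of megabases in total, so real alleles can vanish from your expression reference. Chaining alignments cannot recover anything beyond the outermost match.

First run Merqury on the purged input with your genomic short reads. Compare total minced length with the input, counting unplaced haplotigs separately. If little is lost, carry on. Otherwise, change the script that turns alignments into placements so that each haplotig's start is zero and its end is its full length. Leave its location on the primary as aligned, then mince again, map Hi-C and phase.

Repeat Merqury on the combined phases. Missing k-mers at half the homozygous depth should hardly increase. This demonstrates retention, though not correct positioning or phasing of every end.

Annotate the pseudohaplotypes, but identify allelic differences by aligning unzip-style haplotigs to the phased primary, since pseudohaplotypes copy primary sequence wherever haplotigs are lacking. Confirm single-allele genes with genomic depth and breakpoint-spanning reads.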